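Microbiologists might reasonably assume that deleting Legionella's export adaptor IcmS affects only the proteins that it escorts. As cultures stop growing, however, the mutant also destroys a core part of its secretion machinery. Proteins that never needed the adaptor then appear to depend on it.

Users of the S6K1 inhibitor PF-4708671 face a related difficulty. Besides stopping this kinase, it leaves it heavily phosphorylated. Tubulin acetylation drops, perhaps through loss of the unphosphorylated form and not through loss of activity. In each case, a tool's side effect can be mistaken for evidence about its target.

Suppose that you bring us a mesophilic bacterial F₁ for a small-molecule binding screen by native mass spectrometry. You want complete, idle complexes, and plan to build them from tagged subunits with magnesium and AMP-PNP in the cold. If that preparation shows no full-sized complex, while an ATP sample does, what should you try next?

You too would be switching off one process and relying on everything connected to it to carry on. The analogue is your deletion or inhibitor, turnover is its target, and a stable ring may be lost along the way. You could decide that only a working enzyme assembles, and abandon a feasible screen. The Legionella problem yields to earlier harvesting, but here we would change the ligand.

One analogue's failure does not speak for the others. AMP-PNP can leave F₁ at α₂β₂γε even when ADP and ATPγS allow all three pairs to join. The reason is unsettled and other groups' experience is mixed, so check your enzyme. Try ADP and ATPγS separately beside ATP and AMP-PNP, each at 2 mM with 2 mM MgCl₂, for an hour at 4 °C. Keep nucleotide and magnesium in the measurement buffer, and confirm α₃β₃γε before screening.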